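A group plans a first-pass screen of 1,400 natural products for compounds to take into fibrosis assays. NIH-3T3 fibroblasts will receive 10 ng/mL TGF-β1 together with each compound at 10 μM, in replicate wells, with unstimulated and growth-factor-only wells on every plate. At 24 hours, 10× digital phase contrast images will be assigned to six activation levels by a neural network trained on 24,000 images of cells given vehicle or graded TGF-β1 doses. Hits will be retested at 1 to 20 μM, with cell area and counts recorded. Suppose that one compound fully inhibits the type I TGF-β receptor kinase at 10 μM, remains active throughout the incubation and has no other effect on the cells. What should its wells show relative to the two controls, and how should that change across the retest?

The wells should resemble the unstimulated controls and score at or near the lowest activation level, clearly below the wells given TGF-β1 alone. The compound is present from the start and blocks the receptor kinase, so SMAD2/3 phosphorylation and the ensuing activation programme never get under way.

An image classifier could be fooled by a compound that changes cell shape while leaving fibrotic signalling intact. That would require some separate action on the cells, however, and this compound has none. Its cells look unactivated because they are unactivated, and that appearance is well represented by the vehicle images used in training.

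The straightforward prediction therefore holds, and the compound should be a hit. In the retest, scores should be at baseline at both 10 and 20 μM, with area and counts near unstimulated values and no toxic cell loss. Below 10 μM, all three measures should move towards the TGF-β1-only values wherever inhibition becomes incomplete. If the compound is potent enough to saturate at 1 μM, the whole series will sit at baseline.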